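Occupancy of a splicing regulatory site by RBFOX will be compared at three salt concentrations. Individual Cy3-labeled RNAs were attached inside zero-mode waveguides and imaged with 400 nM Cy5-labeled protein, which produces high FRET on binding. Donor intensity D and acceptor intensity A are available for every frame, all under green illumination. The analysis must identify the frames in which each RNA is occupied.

Frames will be classified by **A × (D − D0)²**, where D0 is the median of that molecule's upper, unbound donor plateau. Surface-stuck protein raises the acceptor alone, which fools an efficiency cutoff but leaves this product near zero.

After correcting background and bleed-through and excluding donor blinks and bleaching, we will set one threshold per trace, between baseline and clearly anticorrelated events. Higher frames will count as bound. Since this classifier's accuracy is unmeasured, we will check that a nonbinding site with 400 nM labeled protein gives essentially no events.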